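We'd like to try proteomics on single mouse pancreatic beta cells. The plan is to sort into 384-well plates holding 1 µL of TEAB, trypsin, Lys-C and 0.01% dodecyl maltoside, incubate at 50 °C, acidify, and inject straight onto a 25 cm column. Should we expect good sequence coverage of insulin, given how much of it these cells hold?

Your recipe does nothing to bring linked or reactive side chains into a single form. An ordinary search looks for separate chains of predictable mass, so anything still joined to a partner, or chemically altered, can be invisible even when abundant.

Insulin has three disulfides, and most of its sequence falls in tryptic pieces containing cysteine. I suspect you would get poor coverage and mistake it for poor extraction. Similar digests of cultured human cells can lack cysteine peptides entirely, probably because of disulfides and oxidation.

Try reducing in the digestion mix while still skipping alkylation. Include fresh dithiothreitol at 1 mM, digest for two hours, and promptly add 3 µL of 0.5% TFA. At about pH 2, free thiols are slow to reoxidize. Keep the wells cold, and remove fixed carbamidomethylation from the search, or it will hide what you recover.

Labs have had mixed success with this, and beta cells may behave differently. Run a few at 0, 0.5, 1 and 2 mM first, and check whether insulin's cysteine peptides appear while total identifications hold up.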